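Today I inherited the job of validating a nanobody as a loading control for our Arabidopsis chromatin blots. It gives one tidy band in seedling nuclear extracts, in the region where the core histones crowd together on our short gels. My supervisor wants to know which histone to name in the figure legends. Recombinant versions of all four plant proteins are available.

One band needn't mean one chain. Overlapping histones may reunite after transfer, so a dimer-specific nanobody could detect extract yet miss every purified subunit. I'll therefore run H2A with H2B, and H3 with H4, beside the singles, keeping amounts matched and our gel conditions unchanged. If only a pair reacts, I'll check whether overlaying soluble partner restores binding to a blotted subunit, then compare complex and subunits by ELISA. The evidence for this behavior is thin, so those checks will determine what our legends say.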